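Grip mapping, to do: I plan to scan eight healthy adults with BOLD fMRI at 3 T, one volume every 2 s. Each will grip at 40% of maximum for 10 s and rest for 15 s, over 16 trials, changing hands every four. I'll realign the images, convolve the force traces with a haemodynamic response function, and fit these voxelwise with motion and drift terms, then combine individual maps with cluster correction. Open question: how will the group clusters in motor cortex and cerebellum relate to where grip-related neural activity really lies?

BOLD responds to deoxyhaemoglobin, so it reports neural activity through blood flow and oxygenation. Breath-holding or overbreathing during grips could change carbon dioxide and add or mask task-locked signal. However, ten-second grips at 40% should disturb breathing modestly, and the resulting response is slow, widespread and largely bilateral. It would have to rival the strong local motor response to relocate the peaks, which is unlikely.

Head movement could also follow the task, but realignment and motion terms should limit it. Without grip-related neural activity, these artefacts would give diffuse grey-matter changes or rims at brain edges. They would not give focal cortical and cerebellar responses that swap sides oppositely when the hand changes.

Draining veins, smoothing and alignment to a common template will blur or displace signal, roughly by several millimetres. That matters for separating adjacent motor and sensory cortex, but little for regional localisation.

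With each hand modelled separately, the clusters should therefore correspond well to the truly active regions: the contralateral sensorimotor hand area and ipsilateral anterior cerebellum, around lobules V and VI, probably with supplementary motor cortex. Their edges will depend on threshold, and eight participants may miss weaker sites such as lobule VIII.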